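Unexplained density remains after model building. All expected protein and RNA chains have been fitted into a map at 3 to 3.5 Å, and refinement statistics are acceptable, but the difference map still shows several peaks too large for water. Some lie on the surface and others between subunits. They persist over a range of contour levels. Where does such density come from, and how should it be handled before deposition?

Such density usually comes from solution components or unbuilt parts of the molecules already present. The main candidates, likeliest first, are these:

1. Ions and additives give compact or short, elongated peaks. Hydrated magnesium and polyamines are common near RNA, and sulfate or phosphate near basic residues. Direct magnesium to oxygen distances are about 2.1 Å, against 2.8 Å for potassium.
2. Termini, loops, tags and RNA overhangs tend to connect to the model in a blurred map. Extend them where the path is clear.
3. Copurified nucleotides or cofactors have distinctive shapes and often occupy interface pockets. Check homologous structures and confirm by LC-MS. A nucleotide added during assembly may also lodge in a vacant RNA-binding site, so try it first for an isolated peak of that size there. If it fits, report it as a probable preparation artifact.
4. Unexpected proteins give continuous density with side chain bumps. Try ModelAngelo or findMySequence alongside mass spectrometry.

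First confirm each peak in both unsharpened half maps, or in an omit map for crystal data, and distrust anything on a symmetry axis. Then list everything the sample met from lysis onward at its highest concentration, since pelleting or dilution may not clear it, and compare candidates by shape, contacts and refined B factors.

Name a ligand only when density, chemistry and sample history agree, since shape alone rarely suffices at this resolution. Build clear but unidentified protein backbone as UNK. Leave the rest unmodeled and describe it in the paper and deposition remarks, which is entirely acceptable and better than filling it with waters.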